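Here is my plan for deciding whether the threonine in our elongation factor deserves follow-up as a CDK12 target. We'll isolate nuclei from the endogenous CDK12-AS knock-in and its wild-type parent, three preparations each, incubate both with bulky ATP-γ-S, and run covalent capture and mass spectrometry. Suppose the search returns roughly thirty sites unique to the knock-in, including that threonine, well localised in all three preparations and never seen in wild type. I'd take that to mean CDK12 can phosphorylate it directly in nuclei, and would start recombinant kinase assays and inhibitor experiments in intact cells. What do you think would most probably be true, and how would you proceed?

A site labelled only with the analogue-sensitive kinase is usually a direct substrate. How might this threonine be an exception?

Could another kinase use the bulky analogue? Some can, weakly. But those enzymes are also in the parental nuclei. The same goes for transfer of thiophosphate onto ordinary nucleotides, and for ordinary phosphopeptides leaking through the capture. I would expect all of these to appear in both lines.

Could the knock-in have changed that background? The gatekeeper mutation may weaken CDK12, and a clone can differ from its parent. An elongation factor might then be more abundant, or more exposed to CDK9. Yet that route still needs an unmodified kinase to produce consistent labelling in one line and none detectable in the other. Direct transfer by the enlarged pocket is simpler. A downstream kinase activated by CDK12 faces the same difficulty using the analogue.

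Might the absence in wild type be chance? Mass spectrometry does miss weak peptides, so a few of thirty sites could be false. Still, three detections against none is reasonable grounds for follow-up. Consistent localisation also makes a misplaced phosphate unlikely.

Is the setting too artificial? The kinase is expressed from its own locus, and nuclei retain much of their organisation. An elongation factor is a plausible neighbour for CDK12. Isolated nuclei can't tell me how much of the site is phosphorylated in living cells, or whether other kinases share it. But you claim only that CDK12 can phosphorylate it there, and your next experiments test the wider case.

I think it most probable that the threonine is a direct CDK12 site in these nuclei, and I am fairly confident. Go ahead with the recombinant kinase assays and the inhibitor experiments as planned.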